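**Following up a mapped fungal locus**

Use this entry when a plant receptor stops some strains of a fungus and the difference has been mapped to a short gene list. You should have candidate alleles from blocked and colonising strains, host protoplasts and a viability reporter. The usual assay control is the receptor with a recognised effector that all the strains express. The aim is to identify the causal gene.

Colonising strains express the recognised effector yet escape, so the locus may encode a suppressor.

1. Measure receptor alone (B) and with effector (D) to define the range.
2. Pair each allele with receptor to detect recognition. This cannot reveal suppression.
3. Simultaneously test each allele with receptor and the same effector dose (S), because suppressors need a response to block.
4. Include receptor-free wells to expose reporter effects.
5. Calculate (S − D)/(B − D) per preparation. Rescue by colonising alleles only, without baseline shifts, indicates suppression.
6. Check against strain phenotypes, since overexpression alone is inconclusive.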